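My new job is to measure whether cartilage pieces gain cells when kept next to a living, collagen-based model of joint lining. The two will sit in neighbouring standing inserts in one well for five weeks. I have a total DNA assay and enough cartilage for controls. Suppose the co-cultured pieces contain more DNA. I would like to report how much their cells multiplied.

My assay counts any cell's DNA. Nematode larvae kept for weeks beside a collagen-based skin model can become covered in cells despite separate standing inserts. Results vary between labs, and the effect isn't established for cartilage, so I need to test my setup. I will genetically label only the lining cells, keep cartilage beside that tissue or in separate wells beside cell-free gel, handle both identically for five weeks, and image for the label. Labelled cells on the co-cultured cartilage mean separation failed. Until I have looked, I won't call extra DNA cartilage growth.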